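Someone growing heart-valve cells from stem cells would naturally assume that sorting on two endothelial markers, CD31 and CD144, yields the desired population. Yet blood-vessel cells in the dish display both. They enter the same tube, and their genes are attributed to the valve cells.

A yeast geneticist might equally assume that release of the protein Cdc14 identifies cells starting meiotic chromosome separation. In mutants lacking Mad1 or Mad2, however, earlier cells often release it too. Nobody knows why, but scoring release calls separation too soon.

What connects these cases is an inference: a sign that distinguishes cells in one setting is presumed exclusive in another.

**Worked case**

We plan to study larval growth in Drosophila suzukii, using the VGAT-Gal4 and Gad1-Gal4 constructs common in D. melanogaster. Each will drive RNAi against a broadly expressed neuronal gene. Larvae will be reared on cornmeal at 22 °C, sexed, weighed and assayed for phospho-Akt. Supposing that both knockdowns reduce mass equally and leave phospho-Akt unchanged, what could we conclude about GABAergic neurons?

Borrowed labels are defining a population in an animal where their reach is unknown. Any additional cells they capture will lend that population their properties. The constructs correspond to the paired sorting markers, and the new species to the mutant yeast. We could thus award GABAergic neurons a growth function belonging elsewhere.

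We could conclude only that each driver's cells need the gene. In D. melanogaster larvae, these drivers cover different, partly GABA-positive sets, and VGAT-Gal4, unlike Gad1-Gal4, covers the growth-regulating insulin-producing cells (IPCs). Equal losses can arise in separate neurons, and normal phospho-Akt leaves IPCs in contention.

Whether D. suzukii shares that pattern needs checking. Stain reporter larvae for GABA and Ilp2 when growth first diverges, and test IPC-directed knockdown. If a driver includes IPCs, introduce Ilp2-LexA and LexAop-Gal80 equivalents, verify that they silence the reporter there, and weigh again. Mass should recover at least partly if IPCs contribute.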